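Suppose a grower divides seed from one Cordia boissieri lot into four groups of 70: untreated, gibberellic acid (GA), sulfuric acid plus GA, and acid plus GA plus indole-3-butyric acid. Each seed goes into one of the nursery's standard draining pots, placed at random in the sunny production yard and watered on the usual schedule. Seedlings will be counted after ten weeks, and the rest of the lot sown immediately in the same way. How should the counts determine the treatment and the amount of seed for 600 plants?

Most people would take the treatment with the highest emergence and divide 600 by its success rate. Working from how the counts arise shows that this is correct here.

1. Each seed either produces a seedling or does not. Write its chance of doing so as p(t, s, l), for treatment t, setting s and lot l.

2. Among n separately potted seeds, the count k is approximately binomial, with mean n × p. The fraction f = k/n therefore estimates p for the setting and lot that produced the count.

3. Sowing N seeds for the crop gives an expected N × p(t, production setting, production lot) plants. The best treatment is the one that maximizes this quantity.

4. Ranking by f serves that aim when the treatments fall in the same order in the test as in production. This is the step that can fail with closed dishes. In C. boissieri, GA alone leads in dishes, while the three-part treatment far outperforms it in watered outdoor soil. More dishes would only give a sharper estimate of the wrong probability.

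5. This grower's counts come from production pots under ordinary watering, with the lot about to be sown and the full combination among the candidates. The probability estimated in step 2 is thus the one required in step 3, and no further comparison is needed.

6. Calculate f = k/70 for each group, with standard error √[f(1 − f)/70]. Near one half, that error is about six percentage points. Take the largest f, preferring the simpler treatment in a tie.

7. Set N × f = 600, which gives N = 600/f. If the best fraction were one half, the expected requirement would be 1,200 seeds.

The grower should give the top-ranked treatment to 600/f seeds, plus the nursery's customary margin, and sow them.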